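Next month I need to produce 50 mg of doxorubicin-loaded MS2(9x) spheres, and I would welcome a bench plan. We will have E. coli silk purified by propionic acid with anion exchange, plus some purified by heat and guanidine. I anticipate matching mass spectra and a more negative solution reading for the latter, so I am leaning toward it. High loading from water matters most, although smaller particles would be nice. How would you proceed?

A solution reading comes from free protein, whereas loading comes from protein packed into spheres, and the two rank these stocks in opposite orders. Acid-purified silk is less negative when dissolved, yet its spheres are about twice as negative and load roughly 1.7 times the doxorubicin. Extra beta-sheet probably changes the packing, though nucleic acid left by a route without DNase could also be responsible. The gain is known for one batch and recipe, so include a small heat/guanidine sample to confirm yours.

1. Check the acid stock by A260/A280 or a nucleic acid dye. If it is contaminated, try nuclease, remove the fragments, and see whether the treated material keeps its advantage.

2. Bring each stock to 10 mg/ml. Mix one volume with ten volumes of 2 M potassium phosphate, pH 8, and leave for 2 hours at room temperature.

3. Dialyze overnight, using water for the loading portion and 10 mM NaCl for the portion on which you will read zeta potential.

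4. Incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml doxorubicin in water. Pellet them and read the supernatant against drug standards.

5. Calculate loading as (initial concentration − supernatant concentration) × volume / sphere mass. Base your choice on this number, and measure release in a separate experiment.

Expect the acid-route spheres to be porous and about 50% wider. To get smaller, smooth ones, precipitate that stock with 20% ammonium sulfate, redissolve it in 6 M guanidine thiocyanate, dialyze against 10 mM Tris at pH 7.5, and assemble at 2.5 mg/ml. You would need to measure charge and uptake again, because this may cost you the gain.

Since loading is your priority, skip the size adjustment and plan the 50 mg run around clean acid-purified silk.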